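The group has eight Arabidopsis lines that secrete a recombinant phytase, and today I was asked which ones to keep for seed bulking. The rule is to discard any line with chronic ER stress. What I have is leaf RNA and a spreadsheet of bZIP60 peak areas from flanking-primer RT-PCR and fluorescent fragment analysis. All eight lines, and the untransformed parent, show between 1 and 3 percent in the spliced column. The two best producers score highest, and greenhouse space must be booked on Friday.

Before I throw away our best lines, I need to know whether that column measures splicing at all. Amplifying unspliced bZIP60 can generate a small product of the spliced size, with the double hairpin as the likely cause. After strong induction I would hardly care, but with peaks this faint it could decide the ranking. The parent is not a true zero, because it has working IRE1, and clean no-RT wells only show what happens without template.

What I need most is genomic DNA, where no copy is spliced. I will rerun the lines with genomic replicates chosen to cover their unspliced template levels, sharing one primer mix, polymerase, cycling program and capillary run. There is no standard artifact percentage that I could borrow instead. A DTT-treated sample goes in too, plus IRE1 double mutant cDNA if we have it, to catch reverse transcription artifacts.

Then I have to question the denominator. A maxed-out unspliced peak would make a line look more stressed than it is, so I will check both peaks across template dilutions.

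If they stay proportional to input together, I will compute f = S / (S + U) from spliced and unspliced molar signals, sharing any slow, probable heteroduplex peak evenly. The genomic wells give the corresponding b, and each line scores 100 × (f − b) / (1 − b).

Otherwise, I will replace the column with copies per microgram. That means taking in vitro transcribed spliced RNA, initially about 1 to 1,000 copies, through the same workflow and fitting area to copies over the linear stretch. Each line scores N × D / m − B. N comes from the curve, D is the cDNA dilution factor, m is the RNA input in micrograms, and B is the matched genomic background on that scale.

I will trust the run if the mutant corrects to roughly zero and DTT is plainly positive. I will flag a line only if it lies more than three standard deviations above the background mean and also exceeds the parent after correction. Lines under the threshold stay, marked "no splicing detected above background," although weaker stress remains possible. If the rerun is not finished by Friday, I will book space for all eight.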